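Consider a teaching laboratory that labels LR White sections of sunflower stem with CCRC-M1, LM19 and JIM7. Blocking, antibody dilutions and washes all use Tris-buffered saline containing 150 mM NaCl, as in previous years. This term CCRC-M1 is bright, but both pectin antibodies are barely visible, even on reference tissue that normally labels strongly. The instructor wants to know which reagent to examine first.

When several primaries fail together, begin with what they share. LM19 and JIM7 are rat antibodies detected by one secondary, whereas CCRC-M1 comes from mouse. The anti-rat conjugate is therefore the first suspect.

The same pattern can arise when a whole panel is processed in the 500 mM NaCl buffer common in CCRC protocols. LM and JIM antibodies may bind inconsistently there, and one would first try 100 mM for their washes and secondary dilution. This class, however, uses 150 mM throughout, in a protocol that has worked before. High salt is absent, so ordinary troubleshooting applies and the buffer can stay.

Confirm that the conjugate recognizes the primaries' species and antibody classes, and that the microscope filters suit its fluorophore. Then label adjacent reference sections with the current secondary and one known to work, including no-primary controls, and photograph them at equal exposure. Recovery with the replacement identifies the fault. If both remain weak, try fresh primary aliquots. Interpret the sunflower pectin only after the reference tissue labels properly.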